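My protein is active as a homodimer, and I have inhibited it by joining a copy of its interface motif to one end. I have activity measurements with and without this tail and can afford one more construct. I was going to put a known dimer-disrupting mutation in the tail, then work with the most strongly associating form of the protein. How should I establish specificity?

Spend that construct on a scrambled tail, preserving linker and composition while moving the key contacts out of register. A point-mutant tail can remain fully inhibitory because it is held at high concentration beside an intact site. Your strongly associating form may grip it even harder.

Compare unfused, native-tail and scrambled-tail proteins at equal concentrations in your final protein form, activator and buffer. Specificity is supported when the native tail inhibits and the scramble matches unfused protein. The evidence behind this advice covers one protein, so repeat that comparison whenever conditions change.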